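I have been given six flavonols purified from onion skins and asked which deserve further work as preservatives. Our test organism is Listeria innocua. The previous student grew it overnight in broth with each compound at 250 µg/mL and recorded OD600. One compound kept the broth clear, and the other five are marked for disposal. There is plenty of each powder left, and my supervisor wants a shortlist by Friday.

I can't discard those five yet. Against Staphylococcus aureus, some flavonols inhibit only within a narrow window, with growth returning at two to four times the minimum inhibitory concentration (MIC). Others need high doses or kill without regrowth. That evidence is thin and labs disagree, so I must check whether Listeria does anything similar. For now, each failure reads "no inhibition at 250 µg/mL overnight; MIC not determined."

What matters most is retesting all six at 8, 16, 32, 64, 128, 256 and 512 µg/mL and reading every well. Wider steps could jump over a window.

I'll hold solvent constant and prepare cell-free blanks at each dose, since these powders are yellow. Each well gets its own percent inhibition: 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Reaching 50% anywhere earns a place on the shortlist, even if stronger wells grow.

If growth does return at higher doses, I'll repeat the series with hourly readings for 24 hours. My report will give the lowest reproducibly growth-free concentration and any higher ones that failed.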